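To turn stem cells into the precursors of eggs and sperm, biologists can give the growth factor BMP4 in two stages. Yet some rhinoceros cells do best with no second dose, possibly because the first supplies enough. The apparently untreated culture then makes a poor negative control.

Malaria researchers face something similar when asking whether parasites need glucose to release male gametes. Release continues in glucose-free medium because the customary serum supplement brings its own sugar. Cutting the serum to a trace exposes the need. In both cases, the baseline may already hold what the experimenter means to provide.

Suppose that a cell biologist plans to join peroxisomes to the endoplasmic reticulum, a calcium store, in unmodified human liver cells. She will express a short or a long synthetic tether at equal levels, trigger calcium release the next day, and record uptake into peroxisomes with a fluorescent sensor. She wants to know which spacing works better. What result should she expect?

Her cells, too, come supplied with the treatment, and an addition reveals little of its ability when much of its job is already done. A native protein, ACBD5, ties these organelles together, providing contact as serum provides sugar. Her tethers may therefore look alike, inviting the conclusion that spacing is irrelevant.

For liver cells this is only a suspicion. Limited evidence from HeLa cells indicates that both tethers can raise uptake, while only the long one detectably restores some after ACBD5 depletion.

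She should compare both with a non-bridging control, with ACBD5 intact and depleted. She also needs a precaution that neither analogy suggests. Changing a tether's linker can change how well it reaches peroxisomes and where they gather, so equal expression does not isolate spacing. She should match cells by tether signal on peroxisomes and by peroxisome distance from the nucleus, then see whether any difference survives.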